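Read hastily, a tracing experiment in young mouse cortex can give the wrong birth order for two neuron classes. Small injections meant to mark neurons projecting to lower brain regions miss the earliest-born ones, which are then assigned by default to the class projecting within the forebrain.

A fluorescent reporter of fibroblast activation misleads similarly just after a mouse heart attack. Probably because fluorescence develops late, most activated cells are sorted as negative, weakening the comparison between fractions. In each case, a tool is credited with reaching cells that it has missed.

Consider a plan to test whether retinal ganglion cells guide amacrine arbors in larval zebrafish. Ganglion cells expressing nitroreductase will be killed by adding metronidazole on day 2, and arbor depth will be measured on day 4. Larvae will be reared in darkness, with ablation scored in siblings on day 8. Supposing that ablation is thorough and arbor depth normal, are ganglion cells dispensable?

The evidence of completeness comes from after the event under study. Since coverage changes with time, cells counted as removed may have been present and working. Day 8 resembles the late stage at which the heart reporter becomes reliable, while any ganglion processes persisting through day 4 resemble the overlooked cortical neurons. Those processes could guide the arbors, producing a false verdict of dispensability. Better labelling alone would reveal this problem without curing it.

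The pupal fly brain shows how large the discrepancy can be. Killing with hid can leave about half the membrane signal more than two days after onset, even with 95% loss in adults. Fish may clear cells much faster, so measure it. Label ganglion membranes and image on days 2, 3 and 4, normalising to a counterstain and untreated siblings. Compare treatment schedules, and select the one leaving least material while preserving the retina. Normal arbors support independence only over the interval when ganglion processes were largely absent.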